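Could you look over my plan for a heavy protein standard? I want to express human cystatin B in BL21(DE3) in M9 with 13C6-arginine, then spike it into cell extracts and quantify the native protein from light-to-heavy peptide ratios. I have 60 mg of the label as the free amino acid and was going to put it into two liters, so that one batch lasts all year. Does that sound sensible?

I would make a much smaller batch. Your plan gives 30 mg/L, and when this strain expresses ubiquitin in M9, incorporation stays low up to about 40 mg/L before rising steeply. Most of the arginine is labeled at 80–120 mg/L. That hasn't been established for cystatin B, and labs get differing results, so treat it as a pattern to test for.

First, grow 10 mL cultures at 0, 40, 80 and 120 mg/L, in duplicate, which costs under 5 mg. A workable schedule is to add label at an OD600 of 0.6, induce with 1 mM IPTG 30 minutes later, and harvest after three hours.

Next, digest the protein and calculate heavy/(heavy + light) for peptides with one arginine, using the zero-dose culture as your control. Expect incomplete labeling even at the top dose. Your standard will contribute some light peptide, which you must subtract when quantifying extracts.

If 120 mg/L is not good enough, try more label, split feeding or an arginine auxotroph. Otherwise, make about 450 mL at 120 mg/L and accept the smaller yield.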